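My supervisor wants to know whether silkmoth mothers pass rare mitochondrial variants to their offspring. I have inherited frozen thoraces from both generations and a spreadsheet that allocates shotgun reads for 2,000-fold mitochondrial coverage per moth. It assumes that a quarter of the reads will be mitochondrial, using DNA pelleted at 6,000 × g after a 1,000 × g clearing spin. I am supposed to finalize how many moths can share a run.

That coverage depends on enrichment this pellet probably lacks. Nuclear DNA survives clearing and lands there too, so I could get under 1% mitochondrial reads and mistake undetected variants for failed inheritance.

I will instead harvest from that spin's supernatant at 13,000 × g. Since silkmoths may need a different middle force, I will first try 2,000 to 8,000 × g on spare thoraces, judging final pellets by yield and qPCR mitochondrial-to-nuclear ratio. Because qPCR can flatter a preparation, I will set the number of moths per run from a pilot library's actual mitochondrial read fraction.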